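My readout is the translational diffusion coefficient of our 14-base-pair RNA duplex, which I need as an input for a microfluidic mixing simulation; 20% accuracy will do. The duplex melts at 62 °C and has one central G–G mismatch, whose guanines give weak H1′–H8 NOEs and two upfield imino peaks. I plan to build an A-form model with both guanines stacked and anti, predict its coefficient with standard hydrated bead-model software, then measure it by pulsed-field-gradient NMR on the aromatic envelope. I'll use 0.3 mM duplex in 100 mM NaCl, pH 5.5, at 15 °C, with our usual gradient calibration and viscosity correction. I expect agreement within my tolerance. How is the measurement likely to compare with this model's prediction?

Translational diffusion depends mainly on overall size and shape. A 14-base-pair A-form duplex is about 4 nm long and 2.4 nm wide, corresponding to a hydrodynamic radius near 1.7 nm. At 15 °C, with a viscosity of 1.14 mPa·s, the Stokes–Einstein relation gives about 1.1 × 10⁻¹⁰ m²/s. A hydrated bead model should return a similar value.

The first possible error is the mismatch geometry. Weak H1′–H8 NOEs are consistent with anti guanines, but G–G pairs can exchange between syn–anti and anti–syn arrangements, and the resulting broadening can weaken the strong NOE expected from a syn base. Two upfield imino peaks do not settle the matter. However, either geometry leaves the helix nearly the same size. Even a 0.3 nm change in length would alter diffusion by only about 3%. Agreement would therefore not confirm the anti–anti structure, but the simulation does not require that.

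A discrepancy above 20% would need a different diffusing species. Strand separation should be negligible at 0.3 mM and 47 °C below the melting temperature, and pH 5.5 is too mild to disrupt the Watson–Crick stems. End-to-end stacking is more plausible, but doubling the rod length lowers the coefficient by only about 25%. Roughly four-fifths of the RNA would have to be in dimers to exhaust the tolerance, requiring a dissociation constant near 30 µM. That is much tighter than expected for mutually repelling helices in 100 mM NaCl with no added divalent ions.

The remaining errors concern the measurement. The aromatic envelope lies well away from water and is dominated by non-exchanging protons, so solvent exchange should contribute little. Gradient calibration and viscosity are already covered, and the low thermal expansion of water at 15 °C gives little drive for convection.

The measured coefficient is therefore expected to be near 1.1 × 10⁻¹⁰ m²/s, probably within about 10% of the prediction and inside the 20% tolerance. The work should proceed as planned.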